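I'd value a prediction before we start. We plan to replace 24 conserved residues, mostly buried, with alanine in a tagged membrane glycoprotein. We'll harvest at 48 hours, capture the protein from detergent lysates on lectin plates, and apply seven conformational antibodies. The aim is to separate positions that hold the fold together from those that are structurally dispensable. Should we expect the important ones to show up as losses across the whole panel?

Your expectation assumes that a defect present in the cell will still be visible once the protein has been removed and enriched. Any such handling may change what is exposed, or leave some molecules behind, and the test then reports on the material as it arrives.

For you, the handling is detergent followed by lectin. Some mutants may indeed lose all seven antibodies. Others may bind respectably on the plate even though they would lose all seven in cells. We don't know the mechanism, and the evidence is too limited to say whether your region will behave this way. If it does, you'll see surprisingly few failures, and may describe important core residues as dispensable.

How many mutants look misfolded can depend heavily on antigen presentation, so a good plate signal is insufficient to clear a position. With only 24, put every one through flow cytometry on fixed, permeabilized cells too. Titrate both assays on wild type, subtract mock, and leave out mutants expressing below about 40%. In each, flag those with all seven antibodies under 50% of wild type. Cells aren't an infallible reference either, so replicate any disagreement and examine surface delivery. Call a substitution tolerated only when binding survives in both presentations.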